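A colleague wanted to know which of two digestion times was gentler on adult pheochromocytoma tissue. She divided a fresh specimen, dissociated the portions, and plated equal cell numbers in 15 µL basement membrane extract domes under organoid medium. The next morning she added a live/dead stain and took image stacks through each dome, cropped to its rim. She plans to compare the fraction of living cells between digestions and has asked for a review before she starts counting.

Her imaging area suits her question, and she can count as planned.

Cropping to the dome becomes a problem when these cultures are followed for weeks. A few cells can leave the matrix at about one week, and organoids can appear on the surrounding floor from about two weeks. By about four weeks, cells inside may have contracted into a dense cluster that resembles a giant organoid. A dome count at that stage can miss the real organoids and include the cluster, so the whole well must be scanned.

These images were taken the morning after plating. The cells are still where she embedded them, and neither outside organoids nor a contracted cluster has had time to develop. The dome therefore holds the population she wants to measure.

She should apply the same staining thresholds to every stack, count each cell once, and divide live cells by live plus dead cells for each dome. She can then compare the two digestions, treating the domes as technical replicates of one specimen.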